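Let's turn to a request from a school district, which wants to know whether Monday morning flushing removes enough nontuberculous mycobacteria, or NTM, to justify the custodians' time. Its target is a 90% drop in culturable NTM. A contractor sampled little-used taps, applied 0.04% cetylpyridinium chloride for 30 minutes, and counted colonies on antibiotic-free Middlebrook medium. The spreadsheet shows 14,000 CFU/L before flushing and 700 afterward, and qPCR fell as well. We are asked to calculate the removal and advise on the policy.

Many of you already have 95% written down. That assumes NTM make up the same share of colonies before and after, and flushing can change that share enormously. Stale water may carry so many other bacteria that the survivors of the treatment take over the plate. Flush them away and the plate becomes selective again.

Suppose, purely for arithmetic, that the shares are 5% before and 50% after. Now we have 700 falling to 350, and the apparent removal is only half. And the qPCR? Flushing can wash out mycobacteria and everything else together, so its decline cannot tell you what the contractor counted.

Here is what you request. Get paired first-draw and fully flushed samples, each with a disinfectant residual and a heterotrophic plate count. That count is your best early warning. Be suspicious in the thousands per milliliter, but there is no established cutoff, so let your own isolates decide. Have suspect samples plated at several volumes to land between 1 and 300 colonies, with antibiotic-containing plates beside them, and check recovery on those.

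Next comes the part that determines the answer. From each sample, pick at least one colony in ten at random. Go further when NTM are sparse, because none out of thirty still allows about 10%. Bead-beat the isolates and run MALDI-TOF against a mycobacterial library, including a mycobacterial positive control. Make four columns, for NTM, others, unidentified and failed to regrow. Follow up the unidentified with acid-fast staining or sequencing.

Multiply each presumptive count by NTM isolates over isolates analyzed. Never reuse the flushed fraction for the first draw, or you will get 95% right back. Removal is one minus the adjusted count afterward divided by the adjusted count before.

Give the district raw counts, adjusted counts, isolate numbers and qPCR. If first draws adjust low while their qPCR is high, explain that those cultures are compromised and cannot settle the target. Competitors and the treatment can both suppress NTM, and qPCR also counts the dead.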